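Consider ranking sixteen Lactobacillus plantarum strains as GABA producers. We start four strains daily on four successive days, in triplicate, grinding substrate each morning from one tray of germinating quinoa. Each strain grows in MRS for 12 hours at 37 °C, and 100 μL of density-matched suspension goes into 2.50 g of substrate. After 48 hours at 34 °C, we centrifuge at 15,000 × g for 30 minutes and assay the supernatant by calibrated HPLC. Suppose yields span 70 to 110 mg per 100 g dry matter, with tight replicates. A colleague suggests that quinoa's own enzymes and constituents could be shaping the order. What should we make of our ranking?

We can compare the four strains started on any one day, but we cannot trust the order across all sixteen. Our colleague has a point, because the quinoa kept germinating while we worked.

If every strain had received the same substrate, the grain's own GABA and enzymes would be a shared background, and the ranking would fairly describe performance in that material. But our last four strains received sprouts three days older than our first four. Over that time, germinating seeds break down protein and starch, changing the supply of sugars and of glutamate, the precursor of GABA. Their own glutamate decarboxylase also makes GABA, both in the tray and after grinding.

Could this be large enough to matter? Our whole range is 40 mg per 100 g, so neighbouring strains differ by less than 3 mg on average. As a rough estimate, a few days of germination could shift GABA by tens of milligrams per 100 g, enough to reorder much of the list. Tight triplicates do not help, since each set shares one morning's substrate.

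We should grind a single batch at one germination age, freeze it in portions and repeat the comparison, ideally with one replicate of every strain in each run. Uninoculated portions incubated alongside will show how much GABA forms without our strains.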